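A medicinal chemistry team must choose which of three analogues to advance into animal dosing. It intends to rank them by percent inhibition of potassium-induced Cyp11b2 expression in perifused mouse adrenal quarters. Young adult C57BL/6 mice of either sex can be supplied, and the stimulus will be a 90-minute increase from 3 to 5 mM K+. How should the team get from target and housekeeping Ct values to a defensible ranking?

Percent inhibition is a fraction of the uninhibited response, so the ranking depends on that response existing.

1. Let a gland's baseline transcript level be B. Potassium multiplies it by F, giving B × F. Because B varies among mice, estimate it from the same animal's opposite gland, kept at 3 mM with otherwise identical treatment.

2. PCR approximately doubles its product each cycle. Normalized abundance is therefore proportional to 2^(−ΔCt), where ΔCt is target Ct minus housekeeping Ct.

3. Dividing stimulated by control abundance cancels B. Thus F = 2^(−ΔΔCt), with ΔΔCt equal to stimulated ΔCt minus control ΔCt.

4. Call the group's average fold change V with vehicle and A with an analogue. The available rise is V − 1, and the analogue removes V − A. Percent inhibition is then 100 × (V − A)/(V − 1).

5. Now consider the denominator. Female fragments roughly double the transcript, so V − 1 is about one. Male fragments show no detectable induction at 5 mM, so it is near zero. Percentages calculated from males would rank noise.

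6. Pooling does not solve this. An equal mixture of the sexes leaves about half the rise, and unequal mixtures can make the analogue tested on more males look stronger. Any males must be analyzed apart.

7. It follows that V must be checked before compounds are compared. Run paired glands from the intended females without inhibitor, and troubleshoot if they show no induction. The full signal is only about one cycle, so use the pilot's variability to size groups for the smaller differences between analogues.

8. Anchor the scale with 10 nM tacrolimus, which abolishes induction. Apply every treatment for 60 minutes before stimulation and throughout it.

The team should rank the analogues in females with confirmed induction, and treat differences within the experimental uncertainty as ties.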